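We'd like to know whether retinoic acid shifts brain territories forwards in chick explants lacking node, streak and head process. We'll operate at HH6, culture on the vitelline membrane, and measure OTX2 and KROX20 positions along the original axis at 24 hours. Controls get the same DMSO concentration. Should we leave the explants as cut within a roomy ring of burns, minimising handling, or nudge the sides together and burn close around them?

Solvent effects would be most people's first concern, but your matched DMSO controls cover those.

The harder problem is that you are using location to infer a change of identity in tissue that has been cut loose. A marker can turn up somewhere new because different cells switched it on, or because the same cells travelled there. An opening in a growing sheet invites such travel, and a fixed specimen won't tell you which occurred.

Your excision divides the neural plate. Given space, its halves roll up independently, advance, run into each other and are driven back into the slot. OTX2 then often lies behind KROX20, in several pieces, with no drug involved. You might read that as hindbrain identity moving forwards, or lose a real shift amid the scatter. Subtracting controls is unsafe, since the drug might also alter folding.

Take the second option, which lets the midline heal and preserves orientation. Remove yolk and saline from the explant and nearby membrane, then bring the sides into contact with an eyelash knife. Using a soldering iron at about 250°C, dot a barrier around the entire explant, near its edge. Any unguarded stretch lets the extraembryonic tissue expand. Try a few distances first, and choose one that holds the slot shut without scorching. Treat both groups identically, and check contact and note the axis before incubating.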